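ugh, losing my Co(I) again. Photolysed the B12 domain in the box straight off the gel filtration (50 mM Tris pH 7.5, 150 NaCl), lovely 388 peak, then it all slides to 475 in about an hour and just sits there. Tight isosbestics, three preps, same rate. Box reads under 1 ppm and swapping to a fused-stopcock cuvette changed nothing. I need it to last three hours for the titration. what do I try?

Try phosphate first, because Tris can speed the decay of protein-bound Co(I) to Co(II) even without air. Stable Co(II) and the same rate across preps and cuvettes argue against a leak.

- Exchange thoroughly into degassed 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, before photolysis. The mechanism is unclear and it may not buy three hours, so time it beside a Tris sample at matched pH and ionic strength.
- If it's still too fast, protons may be oxidising it. Split one prep between pH 7.5, 8.5 and 9 (borate for the higher two), checking that the protein stays folded. Even a tenfold gain would leave appreciable loss over three hours.
- If neither helps, suspect an oxidant carried in with the sample, since the box sensor doesn't see dissolved oxygen. Exchange into buffer stirred open in the box overnight, using a column and plastics that have been inside for days.
- If the titration tolerates reductant, add Ti(III) citrate at about 0.5 to 1 mM to keep regenerating Co(I). This is your best chance of a full three hours. Neutralise the stock, run a protein-free blank, and avoid dithionite, which is often too weak and can bind the cobalt.
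- Cool to about 10 °C to buy more time, setting the pH at that temperature.

If reductant would interfere and the decay is still too fast, photolyse a fresh aliquot for each titration point and read it at a fixed short delay. Each sample then only has to last a few minutes.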